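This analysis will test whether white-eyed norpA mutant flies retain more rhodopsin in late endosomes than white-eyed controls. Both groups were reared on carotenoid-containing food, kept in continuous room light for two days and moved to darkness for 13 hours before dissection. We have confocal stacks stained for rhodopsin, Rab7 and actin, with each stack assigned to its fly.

The obvious first step is to compare rhodopsin in Rab7-positive compartments using the existing images, and we will do so. Dim housing risks false negatives when the target is early Arl8 change in mild crumbs mutants, which calls for 12-hour days at 2,100–2,500 lux and dark nights. Our readout is rhodopsin retention in norpA, for which room light on this schedule suffices. We will therefore check rhabdomere integrity, measure late-endosomal rhodopsin blind to genotype, average within flies and report the difference with its confidence interval. No brighter exposure is needed.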